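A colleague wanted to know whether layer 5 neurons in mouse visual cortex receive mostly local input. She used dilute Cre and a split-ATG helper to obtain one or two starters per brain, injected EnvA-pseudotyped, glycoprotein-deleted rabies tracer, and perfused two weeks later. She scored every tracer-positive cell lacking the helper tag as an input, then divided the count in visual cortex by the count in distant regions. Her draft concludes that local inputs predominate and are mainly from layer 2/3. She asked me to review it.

Both conclusions need a control that the draft lacks. Even a split-ATG helper can express a trace of TVA without Cre. That is enough to admit properly pseudotyped tracer, but apparently comes with too little tag to stain and too little glycoprotein for distant spread. The resulting cells sit near the injection, look like inputs, and can be as numerous as one starter's real local partners. I recommended these steps.

1. Inject several mice without Cre, using the same batches, doses, coordinates and section sampling. Perfuse them at two weeks too, since labelling accumulates and an earlier endpoint would understate it.
2. Count local cells, B, in each control. Confirm that distant regions are empty, and compare the spread of local labelling with that in the experimental mice.
3. For each experimental brain, count local cells excluding starters, L, and distant cells, D. Calculate (mean L − mean B)/mean D, leaving D untouched. Bootstrap animals in both groups for an approximate interval. Do not take logs, as corrected counts may be zero or negative.
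4. Using the highest control count, Bmax, calculate (L − Bmax)/D for each brain. Wherever L is no greater than Bmax, call the local labelling indistinguishable from background, but keep the animal in the analysis.
5. In brains with L above Bmax, charge all background to the layer 2/3 count, C, using (C − Bmax)/(L − Bmax). A majority claim needs this to remain above one half.
6. Present raw, control and corrected values, and retain only the conclusions that survive.

Subtraction will not reveal which individual cells are connected, and a few controls cannot set a strict ceiling. The ratio also describes only labelled cells, a small and possibly biased sample of inputs. Until she has controls, she should call her ratio an upper estimate of the transsynaptic labelling ratio and withdraw both claims of dominance.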